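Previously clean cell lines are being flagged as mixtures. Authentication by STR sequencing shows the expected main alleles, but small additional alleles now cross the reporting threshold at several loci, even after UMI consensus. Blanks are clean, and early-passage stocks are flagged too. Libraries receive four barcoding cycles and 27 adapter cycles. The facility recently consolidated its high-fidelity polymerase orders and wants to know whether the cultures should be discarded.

Keep the cultures while you check whether the extra alleles are one repeat shorter than the main ones. If so, suspect increased stutter and find out which enzyme now performs barcoding.

Matching specifications do not make polymerases interchangeable. Platinum SuperFi II can stutter about twice as much as Phusion Hot Start II, although both have proofreading and a DNA-binding domain. That ratio is not established across panels or lots, so test it locally.

1. Barcode identical aliquots of known single-source DNA with the former and current enzymes, leaving the adapter PCR unchanged.
2. Express n−1, n+1 and other errors separately as fractions of each locus's assigned reads. Repeat after consensus, requiring three reads per family.
3. Inspect incorrect families. Those lacking any true sequence probably went wrong during barcoding.
4. Adopt the better enzyme, remeasure thresholds and retest the flagged lines.

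Changing only the adapter enzyme usually helps less, even in raw reads, despite its many cycles. Consensus will not close the gap, because an early slip can become a whole family's sequence.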